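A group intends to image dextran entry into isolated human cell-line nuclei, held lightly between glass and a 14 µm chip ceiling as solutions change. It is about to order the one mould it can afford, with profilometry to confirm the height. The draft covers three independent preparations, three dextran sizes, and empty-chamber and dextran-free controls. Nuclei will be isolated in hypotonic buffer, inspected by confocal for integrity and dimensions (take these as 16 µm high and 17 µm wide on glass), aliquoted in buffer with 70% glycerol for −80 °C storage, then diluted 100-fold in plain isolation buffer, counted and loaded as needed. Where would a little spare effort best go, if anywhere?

A nucleus leaves its cell in hypotonic buffer, where low ionic strength tends to expand chromatin, and is measured at 16 µm high. Because that height is taken on glass, flattening under its own settling is already included. A 14 µm ceiling would compress it by 2 µm, a reasonable light grip, and profilometry covers error in the mould.

The nucleus that reaches the chip, however, has since passed through 70% glycerol, storage at −80 °C, warming and abrupt dilution. Along the way it can lose water, leak soluble protein, compact its chromatin or tear its envelope. Dilution leaves only 0.7% glycerol, which passes through nuclear pores, so lasting osmotic pressure and added viscosity are minor concerns. Returning to the original buffer may also restore much of the volume. It cannot replace lost contents, though, and nothing in the plan establishes that recovery is complete.

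The margin is small, since a height loss of 12.5% removes the grip entirely. Counting would not reveal this, because a shrunken nucleus still counts as one. Once loaded, nuclei shorter than the ceiling could drift or wash away at the first solution change, leaving few to image and biasing the entry curves towards the largest. Three preparations would all share that history, while the empty-chamber and dextran-free controls address delivery and background fluorescence. Gross envelope damage should show up during imaging if the largest dextran is one that intact nuclei exclude, and could be remedied with new preparations. A wrong ceiling height would be built into the only affordable mould.

Before ordering, the group should take one aliquot through the full storage and dilution procedure and repeat the confocal height measurement on glass. If the nuclei remain near 16 µm, the 14 µm mould can be ordered unchanged. If their height has shifted, the ceiling should be set about 2 µm below the new typical value.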